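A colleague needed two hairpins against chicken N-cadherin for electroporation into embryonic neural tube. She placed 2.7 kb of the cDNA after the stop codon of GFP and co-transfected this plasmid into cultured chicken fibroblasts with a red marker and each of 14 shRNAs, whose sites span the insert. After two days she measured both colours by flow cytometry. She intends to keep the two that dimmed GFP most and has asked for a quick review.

The red marker is a sound control, but the selection is premature. An insert this long can understate silencing, and sites far from GFP tend to look weaker. Her winners may owe their places partly to position, even though every hairpin faced the same plasmid.

I recommend recloning the targeted regions as separate native pieces of about 400–650 bp, each in the sense orientation directly after the GFP stop codon. She should keep sites near GFP, leave a few dozen flanking bases, and let neighbouring pieces share a site. Each hairpin then goes against its own piece, with empty-vector and non-targeting controls for every reporter.

At 48 hours, she should multiply percent positive by geometric mean fluorescence for each colour. Knockdown is 100 × [1 − (G/G₀)/(R/R₀)], where G and R are the green and red products and zero marks that reporter's empty-vector control. Good candidates exceed about 75% with little change in red.

The evidence for this bias is limited and comes from human cells, so she should plot knockdown against distance herself and confirm her choices on native chicken mRNA.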